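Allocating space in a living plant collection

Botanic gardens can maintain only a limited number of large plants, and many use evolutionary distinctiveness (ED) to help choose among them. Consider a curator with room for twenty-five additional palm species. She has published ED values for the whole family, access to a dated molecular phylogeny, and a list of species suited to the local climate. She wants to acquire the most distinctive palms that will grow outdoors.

A quick sort could give space to an unremarkable palm while excluding an ancient lineage. Species absent from the source tree may carry imputed scores, which can be biased even when the tree-derived scores are sound. Genus or family averages tend to exaggerate ED, whereas dividing up relatives' existing ED understates it. Hybrid methods can balance out overall yet still misjudge species that are really missing.

The curator should identify the imputed entries and their method, then estimate those species' positions. She fixes the molecular topology, confines each missing palm to its genus, and samples complete dated trees of the family. On each she calculates ED = Σ(L/n), where L is the length of each branch between root and tip and n counts its descendant species. She ranks the medians before applying the climate filter. If this is impractical, imputed candidates remain undecided until independent evidence supports accepting or rejecting them.

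The evidence for these biases comes from vertebrates and is mixed. She should test it in palms by comparing median log(old/new) between imputed and tree-derived entries.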